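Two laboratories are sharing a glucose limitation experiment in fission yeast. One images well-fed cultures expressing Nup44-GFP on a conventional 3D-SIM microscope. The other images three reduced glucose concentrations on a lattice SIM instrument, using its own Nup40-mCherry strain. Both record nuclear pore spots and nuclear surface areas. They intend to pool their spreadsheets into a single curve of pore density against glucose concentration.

**1. Would the pooled curve isolate the effect of glucose?**

It would not, because marker and instrument change along with the medium. Even on one microscope, different nucleoporin labels can yield consistently different totals. Matching their brightness or choosing members of one subcomplex does not solve this.

**2. How should the work be divided instead?**

Each laboratory should run the whole series with a single strain, including a well-fed control in every experiment. It should hold detection settings constant and compare cells at the same cell cycle stage. For each nucleus, it calculates relative density = (spots / surface area) / mean density of that experiment's control. After independent repeats, the laboratories compare these relative curves. Agreement would support an effect of glucose.

**3. If one laboratory adopts the other's strain, can it keep its old reference value?**

No, it needs a fresh wild-type baseline from independent cultures, with its previous strain imaged alongside. Support for marker dependence comes from one species and one analysis pipeline, so the direction and size of the gap must be checked locally. A lower total alone would not show that either tag is faulty.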